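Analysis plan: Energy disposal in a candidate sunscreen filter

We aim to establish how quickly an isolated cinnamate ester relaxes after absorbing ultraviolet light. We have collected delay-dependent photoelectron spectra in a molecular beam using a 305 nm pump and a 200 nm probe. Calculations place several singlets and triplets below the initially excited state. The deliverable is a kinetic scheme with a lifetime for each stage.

We will establish which states are detectable before choosing a kinetic model. Ionization mainly removes the promoted electron, so a state with a deep hole may need more than our 6.2 eV. A direct fit could then omit a slow stage and flatter the filter.

For each singlet and triplet, we will calculate the dominant configuration and identify the cation with the same hole. The expected electron energy is 6.2 eV − [E(cation) − E(excited state)], with both energies evaluated at the excited state's geometry. Negative or marginal values will be flagged. Triplets with no low-lying singlet partner will receive particular attention.

Any flag will trigger broadband transient absorption in cyclohexane, pumped at 305 nm, with magic-angle polarization, solvent subtraction and chirp correction. We will fit separate bands to sequential kinetics convolved with the instrument response, looking for matching decays and rises. A second solvent will help distinguish vibrational cooling.

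Solution constants will be labeled as such. Any additional step will require gas-phase confirmation, preferably by extreme-ultraviolet probing, before entering the isolated-molecule scheme.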